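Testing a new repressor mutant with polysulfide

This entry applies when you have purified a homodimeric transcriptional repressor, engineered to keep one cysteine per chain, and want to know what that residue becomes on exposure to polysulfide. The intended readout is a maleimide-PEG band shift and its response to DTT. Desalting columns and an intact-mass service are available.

1. Set aside some treated protein before labeling. This is the essential sample, because a protein can look wholly dimeric without PEG and still give a reversibly PEGylated monomer.

2. Label the remainder, then reduce half of it to test whether the PEG is held through an S-S bond. Use more DTT than maleimide if the shift lingers.

3. Run all three unheated in non-reducing buffer to preserve crosslinks. If the reserved sample is monomeric, accept a reversible shift as persulfide.

4. If labeling abolishes a dimer, repeat with desalted protein to test the role of leftover donor. Also stop a PEG-free portion with N-ethylmaleimide in the loading buffer to probe for coupling during preparation.

5. If the dimer persists through both and is still lost with maleimide-PEG, estimate crosslinking provisionally from the unlabeled lane. If quenching removes it, call it preexisting only with support from acid-quenched intact LC-MS.

6. Verify extra sulfur by mass, with and without 5 mM iodoacetamide. Allow 32 Da per sulfur and 57 Da per alkylation.

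7. If the checks leave the lanes at odds, enter the result as a DTT-reversible adduct and list both persulfide and labile sulfur bridge as candidates.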